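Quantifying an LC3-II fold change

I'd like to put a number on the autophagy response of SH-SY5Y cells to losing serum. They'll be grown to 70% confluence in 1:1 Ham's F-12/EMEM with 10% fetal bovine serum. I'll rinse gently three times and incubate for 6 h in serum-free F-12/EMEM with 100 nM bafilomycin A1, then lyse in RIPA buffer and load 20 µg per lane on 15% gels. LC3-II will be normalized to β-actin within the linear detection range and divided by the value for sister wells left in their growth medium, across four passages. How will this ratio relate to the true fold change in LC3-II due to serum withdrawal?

The ratio will reflect everything that differs between the two sets of wells. Your treated cells lose serum, but they also get rinses, fresh medium and bafilomycin, while the sister wells get none of these.

Could the medium change itself raise LC3-II? Gentle rinsing is a brief disturbance, the base medium is the same, and any response should largely fade over 6 h. Fresh amino acids would, if anything, slightly restrain autophagy. Handling is unlikely to shift your number much.

Bafilomycin matters far more. LC3-II is continually made and degraded in lysosomes, even in well-fed cells. At 100 nM, bafilomycin blocks that degradation, so your numerator contains six hours of accumulated LC3-II, including all that basal autophagy would have produced anyway. Your denominator contains only the steady-state pool of cells that are still clearing it. As a rough estimate, the drug alone can raise LC3-II twofold or several times more over this period, matching or exceeding the effect of serum withdrawal. For illustration, if bafilomycin tripled LC3-II and losing serum did nothing, you would still report a threefold response. Actin normalization, linear detection and four passages would only measure that bias more precisely.

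To separate the effects, run four conditions: with and without serum, each with bafilomycin or matched vehicle, all rinsed alike. Serum-free divided by serum-fed in vehicle gives the fold change in LC3-II due to withdrawal. The increase caused by bafilomycin in each medium estimates autophagic flux, and comparing those increases best describes the autophagy response, since faster turnover can leave steady-state LC3-II flat or even lower.

As planned, your ratio will overestimate the true fold change, probably substantially, because it combines serum withdrawal with lysosomal blockade. You cannot recover the serum effect from those two conditions alone.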